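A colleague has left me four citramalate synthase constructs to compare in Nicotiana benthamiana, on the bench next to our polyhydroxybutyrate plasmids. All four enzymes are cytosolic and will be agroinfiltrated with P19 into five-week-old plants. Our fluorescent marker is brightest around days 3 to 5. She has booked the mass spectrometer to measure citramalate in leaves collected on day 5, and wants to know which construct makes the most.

Cytosolic polyhydroxybutyrate (PHB) builds up so slowly in infiltrated leaves that it can be undetectable while reporter expression is at its peak. If I were comparing the PHB plasmids, I would re-infiltrate on day 5 and harvest on day 13, because an early harvest could make every construct look dead.

These constructs make citramalate, though. It is a soluble product formed in one enzymatic step, and it can be measured by day 5. I am not waiting for a polymer to accumulate, so I have no reason to add a second infiltration and eight more days. Her booking stands.

I will match the strains for OD600, mix each equally with the P19 strain and infiltrate mature leaves once, marking the patches. I will allow about ten biological replicates per construct and include controls without the synthase. On day 5, I will weigh and freeze the tissue, then extract it and measure citramalate against standards. After the usual check against the controls and the quantification limit, I will rank the constructs by citramalate per gram of leaf.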